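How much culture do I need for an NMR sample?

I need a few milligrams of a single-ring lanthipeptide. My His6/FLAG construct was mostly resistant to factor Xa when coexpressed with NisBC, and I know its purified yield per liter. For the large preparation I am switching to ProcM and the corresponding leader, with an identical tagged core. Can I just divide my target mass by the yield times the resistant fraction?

That fraction may fall to background with ProcM. Your tags belong to the substrate, and even this permissive enzyme can fail on a core bearing densely charged FLAG that NisBC handles well. You could grow liters of uncyclized peptide.

First make a variant with the more neutral HA replacing FLAG. Rescue is not established for every design, so grow both at small scale with ProcM. Measure digested signal over mock-digested signal, using enzyme-free cultures for background. Then calculate your volume from the new yield and resistant fraction of whichever construct cyclizes.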